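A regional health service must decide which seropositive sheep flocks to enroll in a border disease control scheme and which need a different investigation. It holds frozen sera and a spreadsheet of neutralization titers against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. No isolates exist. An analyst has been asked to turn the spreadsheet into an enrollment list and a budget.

Enrollment depends on correct typing, so consider what produces a titer. Antibodies neutralize by recognizing surface epitopes, chiefly on E2, and these vary within species. Each titer therefore describes recognition of one strain.

It follows that a poorly matched representative understates its species. Antibodies to a CSFV-related ovine pestivirus can rank genotype 2 CSFV first, BDV second and genotype 1, including Alfort/187, lower still. Omit genotype 2 and BDV wins, enrolling the wrong flocks.

Before budgeting, retest in parallel to endpoint against genotype 1, two genotype 2 strains, both BVDV species, two BDVs (one local) and, ideally, the ovine virus. Since averaging would dilute the best match, calculate for each serum:

Species score = highest titer among its strains.

R = largest score / second-largest score.

Enroll flocks where BDV consistently leads with R ≥ 4. Refer those where genotype 2 exceeds BDV and BVDV at least fourfold for official CSFV exclusion. Leave ambiguous flocks unassigned. Supporting evidence is narrow, so verify assignments by sequencing RNA from subsequent lamb losses.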